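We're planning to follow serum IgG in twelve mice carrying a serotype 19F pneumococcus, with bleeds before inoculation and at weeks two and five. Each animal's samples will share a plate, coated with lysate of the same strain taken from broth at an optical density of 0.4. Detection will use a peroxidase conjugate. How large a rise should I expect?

Plate variation won't blur the time course, since each mouse's bleeds are read together. Notice, however, that the bacteria doing the immunizing and those doing the detecting lead different lives. A single strain can make quite different proteins in two habitats, and a test registers only antibodies to what it contains.

Here the nose supplies clumped, attached pneumococci, and the flask supplies dispersed, rapidly dividing ones. Expect a modest rise, which you might mistake for poor immunogenicity.

Although few strains have been examined, IgG induced by carriage binds biofilm lysate better than broth lysate, probably owing to that difference in proteins. No conversion factor exists, so measure the gap. First confirm by crystal violet staining that your 19F forms a substantial biofilm, and add a strong former if it doesn't. Prepare identical lysates from washed 24-hour dish biofilms and your broth culture, coat both at 2 µg/mL, and titrate every bleed around 1:1,000. Report the two time courses side by side.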